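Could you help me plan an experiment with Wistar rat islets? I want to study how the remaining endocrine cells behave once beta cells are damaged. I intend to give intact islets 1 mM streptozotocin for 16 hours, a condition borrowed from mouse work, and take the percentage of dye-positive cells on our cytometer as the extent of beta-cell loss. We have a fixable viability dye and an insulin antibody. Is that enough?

Use both reagents, because the dye alone cannot tell you who died. In male mouse islets your dose is selective, yet 1.5 mM kills nearly every cell. Whether rats share that window isn't established.

Compare vehicle with 0.5, 1 and 1.5 mM, freshly dissolved. Afterwards, disperse the islets, include shed cells, apply the dye, then fix, permeabilise and stain for insulin. Use counting beads to obtain living insulin-positive and insulin-negative cells per starting islet, and divide each by its vehicle value. Go lower if both drop, and keep a dose that reduces only beta cells.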